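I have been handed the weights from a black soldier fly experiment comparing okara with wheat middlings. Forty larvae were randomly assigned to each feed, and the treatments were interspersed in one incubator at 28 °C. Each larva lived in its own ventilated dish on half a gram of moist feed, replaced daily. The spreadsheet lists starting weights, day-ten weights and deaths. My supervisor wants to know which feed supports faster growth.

A hasty ranking by final weight would mistake any head start for faster growth, so I will use both weighings. Before calculating, I should also ask whether the incubator setting describes what the larvae experienced.

It might not if they had lived in kilograms of wet feed. There, microbes and crowded larvae release heat faster than it escapes, and different feeds peak on different days. I would need core temperatures from the whole run before crediting nutrition, since a harvest reading could miss an early spike.

These larvae each had half a gram in a separate dish. So little material sheds its heat almost as it is produced, and there is no insulated core. I have no reason to request a rerun with probes.

I will calculate each survivor's growth in percent per day as 100 × ln(final weight / starting weight) / 10. Then I will compare feeds with Welch's t-test, using dishes as replicates, and report the difference, its confidence interval and survival on each feed.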